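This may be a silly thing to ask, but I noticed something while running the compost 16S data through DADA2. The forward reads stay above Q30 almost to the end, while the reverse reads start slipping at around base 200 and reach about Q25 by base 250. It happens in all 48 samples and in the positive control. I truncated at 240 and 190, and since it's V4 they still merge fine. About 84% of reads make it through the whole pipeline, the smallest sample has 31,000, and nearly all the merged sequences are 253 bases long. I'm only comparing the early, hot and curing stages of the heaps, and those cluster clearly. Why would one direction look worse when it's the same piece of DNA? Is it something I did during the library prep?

It's nothing you did. Reverse reads are almost always worse on Illumina instruments, and Q25 at base 250 is good, corresponding to about 99.7% accuracy.

The DNA is the same, but the two directions are read at different times. The machine completes the forward read, then rebuilds each cluster as the complementary strand and reads from the other end. That puts the second read at a disadvantage for a few reasons:

- Rebuilding the clusters is imperfect, so the reverse read tends to start with a weaker signal.
- By then, the DNA has been through hundreds of rounds of chemistry and imaging, and the reagents have been sitting on the instrument for many hours.
- In every cycle, a few strands in each cluster fall behind or jump ahead, gradually blurring the signal. This happens in both directions but shows sooner when the signal is already weaker.

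Seeing the same gradual decline in all 48 samples and the positive control fits that explanation. Library prep problems more often show up as primer dimers, unexpected product lengths or samples with very few reads.

Your settings are sensible too. Truncating at 240 and 190 leaves about 177 bases of overlap on a 253 base sequence, far more than the 12 DADA2 requires by default. It also learns error rates separately for each direction, so the difference is already accounted for. Keeping 84% of reads is a healthy result, and 31,000 in the smallest sample is plenty, so carry on with comparing the early, hot and curing stages.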